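Pharmacologists measure a cell's response to find out whether an inhibitor has worked. In vascular muscle, though, you can suppress much of the cyclic AMP signal, watch phosphorylation fall, and still get the full effect on calcium. A small, fully engaged pool of kinase is probably all that the response needs.

Now think of testing how tightly a protein associates with membrane rafts by trying to dissolve it. On ice, loosely and tightly associated proteins both withstand detergent, and you must warm them somewhat to tell them apart. Each test gives full marks for a partial performance.

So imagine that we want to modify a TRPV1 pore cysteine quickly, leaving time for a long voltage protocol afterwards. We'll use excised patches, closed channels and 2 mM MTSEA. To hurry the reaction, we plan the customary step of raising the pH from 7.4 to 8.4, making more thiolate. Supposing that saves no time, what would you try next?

Here the reaction rate corresponds to the calcium response, and millimolar reagent to the ice. If the chemistry already earns full marks, weakening it will cost little, and strengthening it will gain little. You could waste patches on ever harsher solutions, or decide that the cysteine was ionised all along.

At one TRPV1 site, modification is indeed close to saturation, apparently waiting for the protein to expose the cysteine. Cut the active reagent tenfold and it slows only about twofold. Extra thiolate need not buy you anything.

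So try going down. Measure the time constant at 2 and 0.1 mM at both pH values, plot it against the inverse concentration of each form of MTSEA, and let the intercept float. On the plot that gives one rising line, that intercept estimates your shortest attainable time constant. If you're already near it, allow four to five time constants and confirm a plateau.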